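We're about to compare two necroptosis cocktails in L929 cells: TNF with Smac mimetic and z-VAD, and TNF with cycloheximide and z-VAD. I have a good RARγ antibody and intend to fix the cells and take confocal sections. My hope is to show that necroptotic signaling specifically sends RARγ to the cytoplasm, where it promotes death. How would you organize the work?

Most people would stain RARγ under both cocktails and take two cytoplasmic signals as evidence of one specific pathway. But RARγ can leave selectively in one death setting and alongside RARα in another, and its own staining won't distinguish them. Build the work around imaging both receptors under every treatment.

1. Establish the baseline. RARγ is already partly cytoplasmic in L929 cells, so you need an increase over resting levels. Confirm that RARα is nuclear.

2. Run vehicle and both cocktails on one batch of cells, with matched staining and fixation times. Use 30 ng/ml TNF, 20 µM z-VAD and either 10 nM Smac mimetic or 10 µg/ml cycloheximide. Include two hours, which works for Smac mimetic imaging, in a series that catches cells before they burst.

3. Judge each cocktail separately. RARγ moving alone is selective relative to RARα. If both move, bring in an inert nuclear reporter, whose escape would suggest general leakage or transport failure and whose retention would suggest shared regulation. If nothing moves, check that the cocktail is active and fix later. If you can't get comparable RARα staining, report RARγ localization and say that selectivity is untested.

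4. Pursue the pathway where release is selective. Try individual ingredients, mutants and inhibitors such as necrostatin-1. Measure localization as well as survival, because blocking necroptosis need not block release.

5. Test the role in death under both cocktails, even if one moves both receptors. Unselective release doesn't make a protein inactive. Deplete RARγ, measure death, and attempt rescue with a cytoplasmic mutant.

In the paper, base the claim about death on depletion and rescue, and reserve "specifically" for any cocktail that shifts RARγ while RARα remains in the nucleus.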